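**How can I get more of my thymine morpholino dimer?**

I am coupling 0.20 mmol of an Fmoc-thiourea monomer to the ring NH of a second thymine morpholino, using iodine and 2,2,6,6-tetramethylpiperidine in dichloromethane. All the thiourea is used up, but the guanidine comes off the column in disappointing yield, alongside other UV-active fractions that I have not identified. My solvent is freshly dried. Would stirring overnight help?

Tetramethylpiperidine is itself a secondary amine, and for all its bulk it rivals your morpholino NH for the carbodiimide that iodine generates. Those other fractions probably contain its adducts, so look for a neutral mass of thiourea + 107.16 Da. Neither overnight stirring nor less base removes the competition.

Swap it for N-ethylmorpholine, which cannot form a stable guanidine. Use plenty, since a large excess gives more product without cleaving Fmoc. At your scale, try 2–4 mmol (about 250–500 µL), added after the amine and iodine and before the thiourea.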